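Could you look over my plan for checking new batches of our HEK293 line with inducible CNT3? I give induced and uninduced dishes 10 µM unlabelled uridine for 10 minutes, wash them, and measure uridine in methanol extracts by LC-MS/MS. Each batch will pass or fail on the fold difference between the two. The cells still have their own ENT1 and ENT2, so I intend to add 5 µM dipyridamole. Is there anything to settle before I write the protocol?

The usual approach is to block both equilibrative transporters to lower background, but with unlabelled uridine this can shrink your fold difference. Dipyridamole may double the induced signal while roughly quadrupling the control. Mass spectrometry also detects the cells' own uridine, which blocked exits may trap, although that explanation is untested.

Start with 50 nM nitrobenzylthioinosine (NBMPR), which blocks ENT1 and tends to keep controls low. The evidence comes from one cell system, so confirm the choice:

1. Set up triplicate induced and uninduced dishes for no inhibitor, 50 nM NBMPR and 5 µM dipyridamole, each with its own uridine-free blanks.
2. Equilibrate in sodium-containing buffer for at least 20 minutes at 37 °C, then add uridine and inhibitor for 10 minutes.
3. Wash four times with ice-cold buffer, extract, and normalise to protein from parallel dishes.
4. Choose the highest induced/uninduced ratio. Do not subtract blanks, because that makes the denominator unstable. A raised blank suggests retained uridine.

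Set your pass threshold from known-good batches. Repeat the comparison for any new substrate, since gemcitabine can do best with dipyridamole.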